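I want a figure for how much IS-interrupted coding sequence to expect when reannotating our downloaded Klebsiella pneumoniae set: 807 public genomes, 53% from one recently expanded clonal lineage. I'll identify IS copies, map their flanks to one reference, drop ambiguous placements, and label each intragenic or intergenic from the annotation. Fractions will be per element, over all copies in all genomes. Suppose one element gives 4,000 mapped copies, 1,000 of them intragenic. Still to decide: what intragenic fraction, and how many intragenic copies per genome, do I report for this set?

The thing to consider is what this kind of counting assumes about the genomes. Intragenic fractions are classically used to study where elements insert and which insertions survive selection. That use suits diverse isolates or fresh transposition events, because it treats each copy as a separate event. Your collection lacks that independence. About 428 genomes belong to one recent lineage, so a single ancestral insertion could supply over 400 of your 1,000 intragenic copies.

That could badly distort an estimate of the element's insertion preference, but you are asking how much interrupted sequence you will meet in these particular files. An insertion inherited by 400 genomes leaves 400 interrupted genes to reannotate. You have a census of the set, so the repeats belong in the total, and collapsing them to unique sites would understate it.

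The method also relies on the reference representing the sequence around each copy. That holds well for the conserved Klebsiella chromosome, but less well for plasmids and accessory islands, where copies may fail to map or be dropped as ambiguous. Those omissions could add appreciably to the whole-genome total, so the figure should be labelled as covering mapped copies. They do not alter the count within that scope.

For this element, report that 25% of mapped copies are intragenic (1,000 of 4,000), with a mean of about 1.24 intragenic copies per genome (1,000 over 807), out of about 4.96 mapped copies per genome. Plan on roughly 1,000 interrupted coding sequences in the reference-mappable part of the set. Describe these as figures for your 807 genomes, 53% of them from one lineage, with no correction for relatedness needed for this purpose.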